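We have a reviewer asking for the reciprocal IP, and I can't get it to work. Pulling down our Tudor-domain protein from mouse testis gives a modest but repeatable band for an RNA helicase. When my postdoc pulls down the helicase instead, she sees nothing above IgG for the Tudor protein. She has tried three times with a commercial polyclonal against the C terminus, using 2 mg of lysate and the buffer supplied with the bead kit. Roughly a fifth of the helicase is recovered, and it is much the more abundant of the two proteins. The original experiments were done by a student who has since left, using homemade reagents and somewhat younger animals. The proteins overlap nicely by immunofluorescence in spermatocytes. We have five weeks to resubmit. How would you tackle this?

My best bet is that only a small fraction of the abundant helicase is bound, so recovering a fifth leaves the Tudor signal below detection. Changed conditions or a masked C-terminal epitope come next.

This week, order an N-terminal antibody and repeat the forward IP in both the student's and kit buffers, matching the original animals' age, since older testes contain proportionally fewer spermatocytes. Include current lysate to separate age from buffer. For a DEAD-box helicase, also try 1 mM EDTA without magnesium or ATP, which may stall partner release, and magnesium plus AMP-PNP, since some partners need nucleotide.

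Using the winning conditions, titrate both antibodies to deplete most of the helicase from 5 mg, and load the whole eluate beside IgG. Success with only the N-terminal antibody suggests masking.

If it's still blank by week three, offer a second Tudor antibody IP, with and without RNase, plus proximity ligation, and explain the stoichiometry to the reviewer.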